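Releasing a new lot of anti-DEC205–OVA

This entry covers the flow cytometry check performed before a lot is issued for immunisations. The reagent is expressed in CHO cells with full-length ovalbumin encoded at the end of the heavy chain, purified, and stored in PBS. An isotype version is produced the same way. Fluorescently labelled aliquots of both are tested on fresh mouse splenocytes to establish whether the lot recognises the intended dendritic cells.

A standard specificity check is sufficient. Extra competitors are needed when an antibody bears a chemically attached minimal epitope or an oligonucleotide, because those cargoes can bind dendritic cells themselves. This reagent is a whole-antigen genetic fusion and bears neither.

1. Keep cells on ice, apply Fc block and include a viability dye. These measures limit internalisation and ordinary background.

2. Gate CD8α+ and CD8α− conventional dendritic cells separately, so that each tube contains receptor-high and receptor-low populations.

3. Run a dilution series and select a concentration below the plateau, where a loss of activity is easiest to see.

4. Stain with the isotype fusion at that concentration to establish the baseline for this protein format.

5. Treat one sample with unlabelled anti-DEC205 at 100 µg/ml for 15 minutes before staining. Occupying the receptor tests whether the signal depends on it.

6. Release the lot if CD8α+ cells stain selectively, blockade removes the signal and the isotype remains close to unstained cells. That pattern can be read directly as DEC205 binding.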